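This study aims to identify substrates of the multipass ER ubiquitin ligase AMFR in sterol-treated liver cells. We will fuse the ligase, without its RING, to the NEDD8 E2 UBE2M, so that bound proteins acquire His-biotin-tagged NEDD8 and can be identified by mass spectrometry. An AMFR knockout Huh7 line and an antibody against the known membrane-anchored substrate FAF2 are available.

Construct selection will precede proteomics and will depend on measured NEDD8 transfer. A fusion retaining the membrane region can be expressed yet nearly inactive, whereas short cytosolic fragments can label even membrane-anchored substrates.

We will therefore compare three RING-free fusions: the ubiquitin-binding CUE domain, CUE through the E2-binding G2BR region, and the full RING deletion. Each will be expressed with tagged NEDD8 in knockout cells, with unfused AMFR as the baseline. After confirming expression, we will advance only constructs that both increase total NEDD8 conjugates and modify FAF2. ER localization will not be a criterion. The evidence favoring fragments is qualitative, so this pilot will decide.

Two active constructs, if available, will undergo sequential nickel and streptavidin purification. We will check for known partners without treating list length as a measure of specificity. Controls will include unfused UBE2M and a binding-defective fragment. Because CUE may capture other ligases' substrates, candidates will require validation with intact AMFR by endogenous co-immunoprecipitation, purified protein binding and denaturing ubiquitination assays. Substrates recognized within the bilayer may be missed.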